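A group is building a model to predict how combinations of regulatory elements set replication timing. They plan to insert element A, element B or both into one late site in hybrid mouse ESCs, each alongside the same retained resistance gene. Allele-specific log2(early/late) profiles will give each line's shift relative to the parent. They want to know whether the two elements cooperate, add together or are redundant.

Each measured shift includes the marker's contribution, m. If effects add, the lines yield a + m, b + m and a + b + m. The interaction, double minus both singles, is therefore −m, so an advancing marker imitates redundancy.

We thus need m near zero. Conventional mouse PGK can make m positive. Choose human PGK, which usually leaves it undetectable, and keep its transcript short and terminated, since long transcripts can restore the advance. Direct comparative evidence covers just one locus, so measure m in a marker-only line before fitting.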